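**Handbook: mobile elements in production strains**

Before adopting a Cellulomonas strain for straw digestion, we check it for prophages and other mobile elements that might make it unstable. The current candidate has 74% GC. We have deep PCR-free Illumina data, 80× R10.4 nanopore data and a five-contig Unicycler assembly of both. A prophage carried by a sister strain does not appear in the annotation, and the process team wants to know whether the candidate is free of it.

1. **Assemble the nanopore reads independently.** Unicycler inherits holes in its short-read graph, even with generous sequencing. Above 70% GC these can swallow entire elements, sometimes over a tenth of the genome. Subsample to confirm that size and contiguity have stabilised.
2. **Polish with short reads if needed.** Indels disrupt gene calls, but R10.4 at about 40× or more benefits little.
3. **Align the assemblies as nucleotides.** Compute (long-read length − hybrid length) / hybrid length, excluding contaminants and duplicated ends. Extra sequence with ordinary nanopore depth but little Illumina depth suggests library bias. Always check, because evidence is sparse, laboratories disagree, and hybrids at 30–68% GC can be virtually complete.
4. **Search both for mobile elements.** A small plasmid may survive only in the hybrid.
5. **Map raw long reads to the sister strain.** Coverage along the prophage indicates presence, while no specific coverage and reads spanning the empty insertion site support absence.
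6. **Record "absent" only when the reads and long-read assembly concur.** If doubt remains, record "not detected in this assembly" with the assembler's name.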